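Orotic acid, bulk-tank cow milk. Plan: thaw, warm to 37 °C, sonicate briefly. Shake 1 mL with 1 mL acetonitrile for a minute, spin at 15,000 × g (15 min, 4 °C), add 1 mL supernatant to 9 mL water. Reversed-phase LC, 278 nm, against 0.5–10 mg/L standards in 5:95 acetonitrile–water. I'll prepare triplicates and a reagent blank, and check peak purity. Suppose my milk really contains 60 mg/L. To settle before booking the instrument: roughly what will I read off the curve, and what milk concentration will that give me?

I have a twofold dilution followed by a tenfold one, so the nominal factor is 20, and the final 5% acetonitrile matches the standards. Warming and brief sonication should redisperse the fat without harming orotic acid, and such a polar anion has little affinity for cream or plastic tubes.

Could acetonitrile send it into the pellet? Milk-free standards would not correct that loss. But the mixture contains only about 30 mg/L in a solvent that is still half water, so precipitation is unlikely. Orotate is mostly free in the milk serum, and liquid trapped in the pellet removes volume without lowering the supernatant concentration. A substantial loss would require selective binding, which I have little reason to expect. The volume occupied by fat and protein, plus contraction on mixing, should instead raise the result by a few percent.

The cold spin deserves a thought, because lactose and salts encourage chilled acetonitrile and water to separate. At 1:1 and 4 °C, the mixture could be near that boundary, but I would expect at most a small acetonitrile-rich top layer. It would matter mainly if I sampled it, since orotate would stay below. If I saw one, I would let the liquid warm and remix before taking the aliquot.

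Finally, uric acid also absorbs at 278 nm, and orotate is weakly retained on reversed phase. Co-elution could inflate the result, but an acidic, highly aqueous mobile phase normally separates them, and the planned purity check should reveal substantial overlap.

I expect a reading of about 3 mg/L, comfortably inside the curve, which multiplied by 20 gives about 60 mg/L in the milk, perhaps a few percent higher.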